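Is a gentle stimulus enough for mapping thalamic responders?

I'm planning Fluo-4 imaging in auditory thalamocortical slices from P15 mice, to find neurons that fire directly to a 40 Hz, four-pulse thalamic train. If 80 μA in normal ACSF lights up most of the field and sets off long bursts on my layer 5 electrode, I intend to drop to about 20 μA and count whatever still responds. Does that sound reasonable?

Not as it stands. Those network bursts (UP states) can start below the current needed for detectable early spikes, so turning down risks losing your targets too. Block the bursts instead, using 40 μM APV. Pick a current, typically 50–100 μA, that triggers them on consecutive trials without the drug but not with it, and check that the early field potential survives. That only shows that input still arrives, and some direct responders may have stopped firing. Image under the block, and report the cells as a possibly biased subset.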